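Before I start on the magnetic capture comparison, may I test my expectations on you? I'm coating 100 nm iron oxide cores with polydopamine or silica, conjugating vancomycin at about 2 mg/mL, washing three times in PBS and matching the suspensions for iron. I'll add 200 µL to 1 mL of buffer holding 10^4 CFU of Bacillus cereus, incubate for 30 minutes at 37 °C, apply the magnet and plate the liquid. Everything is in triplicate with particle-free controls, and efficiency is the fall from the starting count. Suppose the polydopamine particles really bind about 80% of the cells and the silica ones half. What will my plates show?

A fall in colonies can reflect killing as well as removal, so vancomycin's antibiotic activity needs sizing up. If each wash leaves roughly 5% of the liquid, three washes reduce 2 mg/mL to about 0.25 µg/mL, and addition to the sample lowers that to about 0.04 µg/mL. This is well below typical inhibitory concentrations of around 1 µg/mL. Polydopamine could release some adsorbed drug, but vancomycin kills slowly and requires cell wall synthesis, which is limited during 30 minutes in buffer. Diffusion into agar dilutes it further. Cells held against particle-bound drug leave with the magnet, so their viability does not affect the count.

The remaining materials could also cause losses. Coated iron oxide and PBS should do little harm over this interval, while Bacillus cereus can settle or stick to tubes. Such losses would need to reach tens of percent to obscure the comparison, and wall losses or settling would show in the particle-free controls. The magnet should be left on until the liquid clears, so that bound cells are not plated.

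The plates should therefore track binding, with about 2,000 CFU remaining after polydopamine capture and 5,000 after silica capture. Plating 100 µL of the final 1.2 mL would give roughly 170 and 420 colonies, against 830 for controls given 200 µL of buffer. Because B. cereus colonies are large, a fivefold dilution is easier to count, giving about 33, 83 and 167. With the added volume accounted for, the efficiencies will be near 80% and 50%.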